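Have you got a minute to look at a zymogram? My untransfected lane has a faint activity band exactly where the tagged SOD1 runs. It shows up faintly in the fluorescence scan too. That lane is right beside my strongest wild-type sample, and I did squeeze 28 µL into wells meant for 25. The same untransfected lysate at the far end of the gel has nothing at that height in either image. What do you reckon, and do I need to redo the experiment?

That's almost certainly spillover from the overfilled wild-type well, and you don't need to redo the experiment. Endogenous SOD wouldn't give you a matching fluorescent band, and the clean lane at the far end shows that the lysate itself is fine.

Use that distant lane as your negative control, note why you excluded the other, and keep the full image. The wild-type lane has lost a little sample, but activity per unit fluorescence should hold because both come from what stayed in the lane. Do check its other neighbor, though, since a little wild type could make an inactive mutant look partly active.

If that neighbor matters, or you want a figure for publication, just rerun the same lysates:

1. Keep the volume to 20 µL or less, using a more concentrated native loading buffer if necessary.
2. Include about 10% final glycerol so the samples sink, and load slowly with a fresh gel-loading tip each time.
3. Put a lane of loading buffer between the strongest wild type and any negative control or weak mutant.
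4. Load the wild type last and start the run promptly.

If you needed 28 µL because the lysates are dilute, lyse in a smaller volume next time or use a 1.5 mm gel, which holds more per well.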